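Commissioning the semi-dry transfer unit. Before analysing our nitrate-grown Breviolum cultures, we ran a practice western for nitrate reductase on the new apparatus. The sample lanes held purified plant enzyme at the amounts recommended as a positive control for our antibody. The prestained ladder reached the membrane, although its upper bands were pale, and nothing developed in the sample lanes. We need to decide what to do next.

These lanes contained a known amount of purified enzyme. Blank lanes can be normal for Symbiodiniaceae growing steadily on nitrate, which need starvation and resupply to give a dependable band. No cells contributed to this blot, so troubleshoot it as usual.

1. Stain the gel and membrane, because pale upper markers suggest that large proteins transferred poorly.
2. Extend the transfer if protein remains in the gel, since large proteins leave it slowly.
3. If transfer was adequate, test the antibodies, substrate and a fresh enzyme aliquot, because any of them could have deteriorated.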